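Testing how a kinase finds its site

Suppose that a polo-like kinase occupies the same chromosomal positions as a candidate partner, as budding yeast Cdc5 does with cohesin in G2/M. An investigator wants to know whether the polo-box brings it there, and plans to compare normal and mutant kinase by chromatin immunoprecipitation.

The allele chosen largely determines the answer. Cdc5 reaches cohesin almost entirely by docking on Scc1, yet its phosphate-pincer mutant, H641A/K643M, keeps half to roughly two-thirds of the signal. The best bet is that the remaining cleft hangs on. W517F/V518A/L530A or W517F/H641A/K643M removes nearly all this recruitment, and for other kinases their equivalents are a sensible first try alongside the pincer mutant. For Cdc5 at cohesin, use a triple mutant, check its soluble level, and confirm with alanine substitutions in Scc1, which leave the kinase unchanged.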